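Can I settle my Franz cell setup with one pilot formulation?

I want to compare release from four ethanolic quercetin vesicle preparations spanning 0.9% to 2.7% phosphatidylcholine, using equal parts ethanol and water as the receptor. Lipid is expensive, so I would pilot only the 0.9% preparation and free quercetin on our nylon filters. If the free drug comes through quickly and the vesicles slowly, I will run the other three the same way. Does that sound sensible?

That pilot can look perfect and still lead you to a misleading ranking. You have picked the two samples whose rates reveal least about nylon. Free quercetin moves through nylon and PTFE at almost the same speed, and at 0.9% lipid nylon is level with PTFE or about 20% behind. The big change comes with a 2.7% formulation, which drops to around a third of its PTFE rate and goes from quickest to slowest. A wide gap between solution and vesicles can thus be partly the filter's doing.

The reversal rests on that one composition, which also has bigger vesicles and higher entrapment, so don't infer a safe lipid cutoff for your middle two.

Buy hydrophobic 0.2 µm PTFE, which takes up less quercetin and has shorter lag times. Give it an hour in 50:50 (v/v) ethanol and water before mounting. Then run replicates of all four preparations plus free drug, recording rate, lag and quercetin left in the filter. Make your comparison on PTFE and drop the nylon pilot.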